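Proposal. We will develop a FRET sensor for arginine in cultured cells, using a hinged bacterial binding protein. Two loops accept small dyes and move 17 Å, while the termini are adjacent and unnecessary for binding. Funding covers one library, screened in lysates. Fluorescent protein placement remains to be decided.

Review. The evidence for those loops comes from a lighter version of the molecule. Attachments can disrupt interactions even when the binding groups are intact. Mass-tagged phosphopeptides, for example, can escape purification tips that retain untagged ones. Here I suspect that two inserted fluorescent proteins would impair folding or closure, leaving few hits and no funds.

I recommend terminal fusions. Ends that scarcely move can give more working sensors than mobile loops, probably in part because rotating a fluorophore changes FRET. This ranking comes from a single scaffold and needs testing on yours. Combine five donors with five acceptors, covering native and circularly permuted forms, without preselecting pairs. Advance those in which arginine reproducibly raises one emission peak and lowers the other.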